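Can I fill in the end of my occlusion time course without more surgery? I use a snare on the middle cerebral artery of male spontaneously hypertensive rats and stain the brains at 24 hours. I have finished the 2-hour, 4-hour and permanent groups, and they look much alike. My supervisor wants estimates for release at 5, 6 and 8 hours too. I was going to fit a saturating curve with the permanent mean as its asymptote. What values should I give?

Give about 1.5 times your permanent mean for 6 hours, and leave 5 and 8 hours blank until you have piloted them. Drop the asymptote, since it forbids the very outcome you should expect.

Your flat stretch tells you that restoring blood no longer saves tissue. It cannot tell you whether restoring blood still later causes damage, which can begin with no hint at earlier times. Leakage through an injured blood-brain barrier is one possible explanation, though it is unproven.

Even the 6-hour estimate needs checking, as support is slim and not every lab sees the rise. Operate on late-release rats alongside fresh permanent animals and shams. See each released artery refill, keep anesthesia and food access equal, and measure glucose before release, since fasted rats that eat between operations can run high.

At 24 hours from onset, add up (opposite hemisphere area − surviving area on the lesioned side) × slice thickness. If late infarcts are larger, look for greater swelling and undamaged shams before doubting your surgery. Label the curve as a 24-hour result, because edema may still contribute.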